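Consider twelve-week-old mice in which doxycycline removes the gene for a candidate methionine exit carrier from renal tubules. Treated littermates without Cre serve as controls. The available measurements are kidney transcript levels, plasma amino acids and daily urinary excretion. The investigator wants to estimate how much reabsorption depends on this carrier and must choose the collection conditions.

Most people would collect on chow as soon as the mRNA falls. However, excretion equals filtered load minus reabsorption, and reabsorption depends on protein.

With synthesis stopped and simple first-order loss, the fraction remaining is exp[−(d + r)t], where d is the degradation rate, r is the cell replacement rate and t is elapsed time. In tubules r is tiny, so a stable carrier lingers for weeks. Hence induce on days 0–10, boost on days 28–30 and collect on days 35–36.

Loss rates can differ regionally, and whole-kidney signal averages them. Cortex reabsorbs most amino acids yet may retain over half its carrier at two weeks. Hence blot its membranes separately, seeking 1 − (normalized knockout/normalized control) ≈ 0.9.

Finally, excretion rises little while remaining capacity comfortably exceeds load. Hence feed isocaloric 40% versus 18% casein from day 28, matching induction ages, and measure all urinary amino acids.

Because d is unknown here, five weeks is only a starting point drawn from one transporter. Verify depletion at two, four and five weeks, and again in the experimental mice.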